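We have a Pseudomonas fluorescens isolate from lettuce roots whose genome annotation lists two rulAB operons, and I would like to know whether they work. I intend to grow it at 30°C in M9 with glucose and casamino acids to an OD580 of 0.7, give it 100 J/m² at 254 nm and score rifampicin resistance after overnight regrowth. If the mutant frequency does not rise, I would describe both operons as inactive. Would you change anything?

Yes, add a 5 J/m² treatment. P. fluorescens can carry several rulAB operons and still test negative at 100 J/m², a dose that masks mutagenesis plainly visible at the lower one. A tolerant positive control will respond regardless and won't alert you.

Divide each of at least three independent cultures among 0, 5 and 100 J/m², and treat controls with and without Pol V identically. Plate for survival immediately. After regrowth, plate for viable counts and on LB with 100 μg/ml rifampicin, counting the resistant colonies at 72 hours. Mutant frequency is resistant cells per milliliter over viable cells per milliliter, and induction is that frequency over the unirradiated one.

A rise at the low dose would probably be the work of Pol V or ImuC, another error-prone polymerase, but the counts cannot tell you which. Delete the operons singly and together, then check whether the response disappears and returns on complementation. Base your verdict on those strains, and don't call the operons inactive from a flat result at 100 J/m².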